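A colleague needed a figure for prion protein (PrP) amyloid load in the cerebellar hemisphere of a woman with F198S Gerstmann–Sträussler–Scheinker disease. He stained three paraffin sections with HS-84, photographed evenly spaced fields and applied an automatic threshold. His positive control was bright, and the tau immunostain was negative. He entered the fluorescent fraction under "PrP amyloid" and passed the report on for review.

The report needs evidence that the selected pixels are PrP cores. In this variant and region, HS-84 can leave genuine cores unlit and stain their surroundings, probably because amyloid-β (Aβ) has deposited there. Negative tau staining does not exclude that, and the control shows only that the staining worked. Switching to pFTAA would risk the same failure.

The error could be large, since a whole plaque covers roughly twenty times the area of its core. Abundant Aβ could inflate the figure, whereas scant Aβ could bring it near zero.

He should compare neighbouring thioflavin S, HS-84, mid-region PrP and Aβ sections, retaining his control and omitting formic acid from the dye slides. He should outline cores positive for both thioflavin S and PrP, exclude Aβ rims from the thioflavin mask, and calculate 100 × confirmed core area / sampled tissue area. Total PrP immunoreactivity belongs in another column because it includes nonamyloid deposits.

How often rims occur is uncertain. Double labelling for Aβ would test the identity of any in this patient.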